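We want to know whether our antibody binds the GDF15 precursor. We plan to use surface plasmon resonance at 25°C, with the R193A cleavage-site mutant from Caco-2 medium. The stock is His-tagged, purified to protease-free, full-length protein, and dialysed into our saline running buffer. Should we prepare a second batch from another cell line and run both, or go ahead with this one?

Buffer mismatch is the usual source of false signals on this instrument, but your dialysis deals with that.

I paused instead over your reliance on a small mutation to exclude one form of a protein. Such changes often leave some activity, and a sensitive detector can pick up the product. Caco-2 cells do release mature-sized GDF15 from R193A, possibly by cutting a second site, so binding in their crude medium could be wrongly credited to the precursor.

For that to mislead you, cut protein must either arrive in the sample or form during the assay. Your stock contains only full-length chains, and neither it nor the saline supplies a protease. Go ahead with this batch. Inject a concentration series, subtract the reference surface and buffer blanks as usual, and read specific binding as recognition of the mutant precursor.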